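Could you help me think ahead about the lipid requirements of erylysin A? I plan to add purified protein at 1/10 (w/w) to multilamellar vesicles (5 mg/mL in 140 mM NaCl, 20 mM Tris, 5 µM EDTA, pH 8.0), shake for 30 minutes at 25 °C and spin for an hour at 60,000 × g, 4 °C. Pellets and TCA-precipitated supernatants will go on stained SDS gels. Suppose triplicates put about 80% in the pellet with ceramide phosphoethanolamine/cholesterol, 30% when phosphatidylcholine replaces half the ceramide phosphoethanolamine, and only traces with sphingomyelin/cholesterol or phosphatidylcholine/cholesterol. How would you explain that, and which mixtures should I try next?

I first wonder what else could put erylysin A in the pellet. Shaking, tube walls and a cold hour might aggregate or trap it, but the sphingomyelin and phosphatidylcholine samples share that handling and yield only traces. Tris and 5 µM EDTA are also common to all, and evidently permit binding. Incomplete TCA recovery could inflate the pellet percentage, though it could not create a strong pellet band. An input lane would check that.

Next I consider the vesicles themselves. Ceramide phosphoethanolamine (CPE) packs tightly and hydrates poorly, so adding phosphatidylcholine could change sedimentation and exposed area. This spin should collect multilamellar vesicles of all these compositions, but area matters more. I estimate roughly 300 lipids per protein, with perhaps a tenth exposed. Assuming equimolar cholesterol, that leaves about 15 accessible CPE molecules per protein, so halving CPE could reduce capacity as well as affinity.

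I would read the result as selective binding to CPE-containing membranes, with the ethanolamine headgroup preferred over sphingomyelin's choline. The fall to 30% fits fewer or less favourably packed sites, without establishing cooperativity. Next I would titrate CPE against phosphatidylcholine at fixed cholesterol, repeating with less protein to test saturation. Then I would hold CPE constant and replace phosphatidylcholine with 0 to 50% cholesterol, since nothing yet shows that sterol is required. Finally, I would compare phosphatidylethanolamine with CPE in the same phosphatidylcholine/cholesterol background to test the backbone, and dilute CPE with sphingomyelin to probe membrane order.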